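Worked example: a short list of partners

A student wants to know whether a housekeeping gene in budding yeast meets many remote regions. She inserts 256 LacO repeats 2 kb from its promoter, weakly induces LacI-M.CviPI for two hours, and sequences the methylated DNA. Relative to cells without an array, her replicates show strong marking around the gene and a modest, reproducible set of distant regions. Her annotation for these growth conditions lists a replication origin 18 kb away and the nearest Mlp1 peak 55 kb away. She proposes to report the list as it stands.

Her proposal is sound. A short list calls for suspicion when the array lies within roughly 3 kb of a nuclear pore attachment site. There, most distant contacts can go unrecorded despite strong local marking, probably because the tether limits movement. The distance that matters is the one to the nearest Mlp1 peak, which here is 55 kb. Being 2 kb from an unbound promoter does not tie an array to a pore, so she has no reason to rebuild the strain.

The analysis follows the ordinary course. Reads are summed within nucleosome-depleted regions, since fixed windows would dilute the signal. A region is accepted when its log2 enrichment over the array-free cells exceeds 0.7 and its adjusted P is under 0.05. Accepted regions more than 30 kb away, or on another chromosome, make up the long-distance list.

She should then verify the most interesting pairs by targeted 3C and state the 55 kb separation alongside her total. Her conclusion is that this locus has a modest number of detectable distant partners under the conditions tested.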